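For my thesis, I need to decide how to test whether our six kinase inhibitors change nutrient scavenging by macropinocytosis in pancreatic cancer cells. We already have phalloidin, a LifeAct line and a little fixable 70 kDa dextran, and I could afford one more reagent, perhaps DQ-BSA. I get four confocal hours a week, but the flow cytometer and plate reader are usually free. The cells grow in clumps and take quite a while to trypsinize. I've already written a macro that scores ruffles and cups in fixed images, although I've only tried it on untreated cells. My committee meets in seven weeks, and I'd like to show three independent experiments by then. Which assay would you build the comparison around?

I'd build it around DQ-BSA on the plate reader, because it reports protein uptake plus digestion and avoids trypsinizing. Cups that linger or fail to close can raise cup counts without adding uptake, so leave the macro for later.

In black 96-well plates, pretreat for an hour, add 10 to 20 µg/ml DQ-BSA for about four hours, wash, and normalize to Hoechst. Include vehicle, cell-free wells, 25 to 50 µM EIPA and 100 nM bafilomycin, and check each drug for fluorescence and toxicity.

Pilot in week one. If EIPA barely separates from vehicle, switch to flow, using Accutase, a strainer and singlet gating. Run your three experiments in weeks two to four.

Then spend your dextran and confocal hours on the hits (1 mg/ml, 30 minutes, fixed) to distinguish reduced uptake from impaired lysosomal digestion.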